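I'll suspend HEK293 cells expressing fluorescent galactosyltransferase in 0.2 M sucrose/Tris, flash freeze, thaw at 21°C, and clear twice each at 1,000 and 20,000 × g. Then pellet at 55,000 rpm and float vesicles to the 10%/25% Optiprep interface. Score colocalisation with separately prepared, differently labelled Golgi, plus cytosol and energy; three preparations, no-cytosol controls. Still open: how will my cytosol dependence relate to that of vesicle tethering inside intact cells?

The cells are opened by a single freeze-thaw, with no homogenisation. Could that shatter the Golgi and leave me floating fragments instead of transport vesicles? It would have to turn enough cisternal membrane into vesicle-sized pieces to dominate the labelled pool. Freezing in sucrose mainly ruptures the plasma membrane and supplies little of the shear needed for that. Small vesicles leak out, while most Golgi stays with the cell remnants and pellets at 1,000 × g. The two 20,000 × g spins then remove larger escaped pieces. A few small fragments will get through, but they are unlikely to set the behaviour of the fraction, so I'll keep the preparation as it is.

For the comparison with cells, what counts is which factors the membranes bring with them. SNAREs and membrane-anchored golgins stay on, while Rabs, COG and p115 cycle between membranes and cytosol and will be partly retained. The no-cytosol control therefore keeps some machinery, and its signal will include residual tethering as well as chance overlap. Added cytosol restores the exchangeable factors, though at well below cellular concentration.

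I expect cytosol plus energy to raise colocalisation above a nonzero baseline, reflecting the same kinds of soluble factors that tethering uses in cells. The correspondence is qualitative, since the fold stimulation depends on what washed off and how much I add back. I'll report it per preparation, with the cytosol concentration, as the requirement of the reconstituted reaction.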